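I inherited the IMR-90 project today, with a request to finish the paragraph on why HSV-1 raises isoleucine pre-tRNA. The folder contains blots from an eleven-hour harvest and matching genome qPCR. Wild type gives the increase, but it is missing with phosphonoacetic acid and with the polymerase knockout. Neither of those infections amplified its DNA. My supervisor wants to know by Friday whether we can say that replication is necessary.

The blocks clearly worked, but what else did they change? With so few templates, both infections probably made far less viral RNA. I may be looking at the same side effect twice.

I need a virus that transcribes heavily without replicating, so I will run our ICP4 mutant alongside the original conditions. If precursors rise on both blots and RT-qPCR while genomes stay at input, the word "necessary" has to go.

I also need viral RNA totals, including for the drug arm. I will take equal RNA inputs, make sure rRNA is steady, spike before ribosomal depletion, and calculate viral reads per million spike-in reads. Library totals would mislead me because shutoff varies among these viruses.

What if the mutant does nothing? Then I still cannot separate the explanations unless a nonreplicating sample matches an inducing one in viral RNA. And if it works, I have not proved that amount is the trigger, since it might act by some route of its own. On Friday I will say that polymerase blocks prevent induction and that necessity is unresolved.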